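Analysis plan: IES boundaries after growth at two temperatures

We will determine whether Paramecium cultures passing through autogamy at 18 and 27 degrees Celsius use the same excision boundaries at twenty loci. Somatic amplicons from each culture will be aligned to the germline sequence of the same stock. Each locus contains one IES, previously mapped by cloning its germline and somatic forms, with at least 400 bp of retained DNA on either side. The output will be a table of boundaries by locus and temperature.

Boundaries will be called with the standard single-deletion filter. That filter loses IESs when two lie within a few retained bases of each other and merge into one alignment gap. Every target here is a known single element with hundreds of retained bases to anchor each flank, so no two-deletion search is planned.

We will realign each amplicon, examine equivalent gap placements, and accept a call when one TA-bounded deletion reproduces the amplicon exactly. Accepted coordinates will be compared between temperatures. Amplicons that fail will be checked for read quality and reported separately.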